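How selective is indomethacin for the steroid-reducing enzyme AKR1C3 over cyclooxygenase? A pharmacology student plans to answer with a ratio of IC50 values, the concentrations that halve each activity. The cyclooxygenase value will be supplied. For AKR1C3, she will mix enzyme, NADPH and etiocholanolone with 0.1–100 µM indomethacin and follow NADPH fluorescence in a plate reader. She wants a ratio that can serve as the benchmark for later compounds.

Most people would first subtract enzyme-free slopes from reaction slopes and fit what remains.

Question 1. Why does that leave her without a ratio?

In this AKR1C3 assay, some enzyme-free blanks fade faster than the reactions, particularly at high indomethacin concentrations. Subtraction produces activities below zero and others far above 100%, so there is no IC50 to divide by.

Question 2. Would a good substrate curve, or a correction for dimming, rescue the calculation?

Neither would. The assay yields a Michaelis constant without inhibitor and still fails with it. Correcting for dimming only rescales a rate, so a negative rate stays negative.

Question 3. Where should the AKR1C3 value come from?

It should come from the product, 5β-androstane-3α,17β-diol, measured by gas chromatography–mass spectrometry, which gives an IC50 near 5 µM at 7 µM etiocholanolone. She should include blanks and solvent-matched uninhibited controls, stop with cold acetonitrile while accumulation is linear, add methyltestosterone as internal standard, extract, silylate and quantify against standards. She should then fit percent activity against log dose and use her fitted IC50 in the ratio.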